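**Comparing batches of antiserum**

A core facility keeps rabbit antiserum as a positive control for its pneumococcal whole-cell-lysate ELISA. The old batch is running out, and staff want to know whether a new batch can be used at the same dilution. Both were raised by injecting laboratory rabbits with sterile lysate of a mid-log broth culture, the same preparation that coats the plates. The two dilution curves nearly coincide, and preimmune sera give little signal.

Agreement between sera is informative when the coating contains the antigens relevant to the question. With pneumococci, this can fail for antibodies induced by nasal carriage. Colonizing bacteria grow as biofilms, so broth lysate may underestimate the response and conceal differences. Such sera should also be tested on biofilm lysate from a strain that forms biofilms well.

These rabbits, however, were immunized with the coating preparation itself. There is no mismatch in growth state, and binding to that preparation is exactly what the facility needs to measure. The ordinary comparison is appropriate, and a biofilm coating would not affect the decision.

Run serial dilutions of both batches in duplicate on one plate, with blanks and preimmune controls. Subtract background, fit the curves, and confirm that their slopes and plateaus agree. Compare the dilutions giving half-maximal signal, then repeat on another day. If the difference lies within the facility's established tolerance, adopt the new batch at the existing working dilution and record the change of lot.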